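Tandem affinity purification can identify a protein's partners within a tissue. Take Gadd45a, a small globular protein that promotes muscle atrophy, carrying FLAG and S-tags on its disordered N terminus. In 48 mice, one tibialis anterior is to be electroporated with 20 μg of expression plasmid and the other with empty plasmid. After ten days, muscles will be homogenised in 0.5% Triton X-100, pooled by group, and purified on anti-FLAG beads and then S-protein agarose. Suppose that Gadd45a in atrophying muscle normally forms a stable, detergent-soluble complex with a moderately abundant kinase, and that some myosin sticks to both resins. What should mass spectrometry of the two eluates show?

Recovery of the kinase depends first on the tagged bait behaving like native Gadd45a. Tags could disturb folding or cover a binding site, yielding a protein that no longer promotes atrophy. Here, however, FLAG and S-tag are short peptides attached to a disordered terminus, where they should remain accessible and leave the globular core intact. They would have to weaken binding severely to eliminate a stable complex, and nothing given suggests that. Smaller transfected fibres would confirm activity, but loss of function is not the expected outcome.

A second consideration is whether myosin could obscure the kinase. Because some myosin binds both resins, it will survive the tandem procedure. Much of the myofibrillar pool, however, is insoluble in Triton at ordinary salt concentrations and is removed when the lysate is cleared, and two purifications reduce the remainder. It would have to overwhelm peptide sampling to hide a moderately abundant, specifically enriched partner. With 48 muscles per pool, giving roughly 2 g of tissue, there should be enough complex for detection despite incomplete transfection. The complex is also stipulated to be stable and detergent-soluble, so it should persist through extraction and washing.

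Mass spectrometry should therefore show Gadd45a and the kinase in the tagged-bait eluate, probably with other partners, while both should be absent or near background in the empty-plasmid eluate. Myosin should appear in both, along with other common contaminants, and should be treated as resin background even if its amounts differ somewhat between atrophying and control muscle. Selective recovery of the kinase identifies it as a component of a Gadd45a-containing complex, although it does not by itself establish direct binding or a role in atrophy.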